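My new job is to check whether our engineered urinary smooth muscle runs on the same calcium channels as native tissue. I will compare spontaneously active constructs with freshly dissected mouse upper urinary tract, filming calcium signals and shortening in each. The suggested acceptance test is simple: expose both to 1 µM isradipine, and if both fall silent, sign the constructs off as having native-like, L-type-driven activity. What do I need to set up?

Two silent samples would be a weak match. Native mouse renal pelvis loses its detectable waves in 1 µM isradipine, conceivably with some help from T-type block, yet mostly retains their rate and spread in 1 µM nicardipine. A construct silenced by both drugs would pass our test while differing from that tissue. I can't assume either pattern for engineered muscle.

So each tissue type gets isradipine, nicardipine, TTA-A2 as a T-type probe, and vehicle, all on separate samples referenced to their own baselines. Shortening gets five tenfold concentrations, from 1 nM to 10 µM, with a ten-minute wait and a five-minute film at each. Calcium gets ten minutes untreated and twenty at 1 µM. I'll score wave rate, travel and movement separately, as muscle can still twitch after the waves go.

Where both dihydropyridines suppress activity below micromolar levels, I can say L-type dependence is supported. Where they differ, I'll list responses by drug without naming a channel. If the two profiles match, I'll sign off on "matching responses to these three blockers".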